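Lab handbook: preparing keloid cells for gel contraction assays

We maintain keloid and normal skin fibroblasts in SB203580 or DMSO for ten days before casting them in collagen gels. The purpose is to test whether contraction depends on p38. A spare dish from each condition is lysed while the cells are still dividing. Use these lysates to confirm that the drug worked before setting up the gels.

Most people check phospho-HSP27 (Ser82), but other kinases can maintain it. It can persist in p38-inhibited Rothmund–Thomson fibroblasts while declining in normal ones. That narrow evidence cannot predict keloid behavior, so check directly.

1. Probe total MK2, because p38 itself phosphorylates this protein.
2. Spread out the 45–50 kDa region, because activated MK2 runs just above inactive MK2.
3. Require a doublet in each strain's DMSO lane, since otherwise the test is inconclusive.
4. Accept treated cultures that keep only the lower band, even if phospho-HSP27 persists, because MK2 activation has stopped.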